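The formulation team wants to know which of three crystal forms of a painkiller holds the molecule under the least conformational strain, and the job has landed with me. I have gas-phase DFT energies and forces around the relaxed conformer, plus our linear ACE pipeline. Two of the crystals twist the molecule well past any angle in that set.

I'm tempted to say that the energy zero cancels in strain differences. However, it changes the fitted surface: a mean reference erases the binding well, so a twisted conformer could look falsely relaxed and reverse my ranking. I'll freeze the one-body terms at isolated-atom energies, using matching DFT settings and ground spin states. I'll train on forces and uncentered E_total − Σ E_atom, with the intercept off, even if validation worsens slightly. The evidence behind this is slim, so I'll verify the twisted geometries with DFT before reporting.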